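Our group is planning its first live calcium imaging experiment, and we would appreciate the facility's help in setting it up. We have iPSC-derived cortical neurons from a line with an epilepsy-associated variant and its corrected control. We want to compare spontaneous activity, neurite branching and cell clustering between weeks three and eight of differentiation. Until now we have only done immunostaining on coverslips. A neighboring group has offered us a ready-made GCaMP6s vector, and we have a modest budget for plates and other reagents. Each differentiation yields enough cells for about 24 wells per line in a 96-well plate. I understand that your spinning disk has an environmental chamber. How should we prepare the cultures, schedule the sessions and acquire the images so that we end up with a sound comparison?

I would image the same wells weekly from weeks three to eight, across at least three independent differentiations with both lines grown side by side. Differentiations are your real replicates, so use a small pilot to settle expression and settings first.

Use black, optical-bottom 96-well plates coated with polyornithine or PEI plus laminin, starting around 30,000 to 50,000 cells per well. Match density carefully, since it affects all three readouts. Intermix the lines on one plate and fill the perimeter with PBS. Change half the medium two or three times weekly, moving gradually to BrainPhys. Astrocytes improve attachment and maturation if you can afford them.

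GCaMP6s is suitable for events and network bursts, although it won't resolve rapid spikes. Check the vector's format, promoter and biosafety approval. Ideally it is a synapsin-driven lentivirus or AAV, applied 10 to 14 days before imaging at the lowest useful dose. Per line, allocate twelve wells to calcium, six to branching and clustering, and six to titration and staining. Branching needs sparse labeling, so express a red fluorescent protein in about 1 to 2% of cells. Keep GCaMP out of these morphology wells, since prolonged expression can disturb calcium signaling and neurite growth, possibly more in one line. In the pilot, check that each line looks alike with and without it, and lower the dose if not. If GCaMP disappoints, Cal-520 AM works in separate endpoint wells.

Book about three to four hours weekly, always the day after feeding. Equilibrate for 20 minutes at 37 °C with humidified 5% CO2, and alternate between lines. Record one preselected field per well for five minutes at 10 frames per second, using 10× or 20×, 2×2 binning and low, constant 488 nm power. Then take whole-well brightfield tiles for clustering and 20× red stacks for branching. Little activity at week three is normal. At the final session, add 1 µM TTX to confirm that events depend on action potentials.

Analyze blind, choosing one primary outcome beforehand, such as event rate per neuron, and nest cells within wells and differentiations. Please bring us the vector map and a pilot plate so we can save your acquisition settings.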